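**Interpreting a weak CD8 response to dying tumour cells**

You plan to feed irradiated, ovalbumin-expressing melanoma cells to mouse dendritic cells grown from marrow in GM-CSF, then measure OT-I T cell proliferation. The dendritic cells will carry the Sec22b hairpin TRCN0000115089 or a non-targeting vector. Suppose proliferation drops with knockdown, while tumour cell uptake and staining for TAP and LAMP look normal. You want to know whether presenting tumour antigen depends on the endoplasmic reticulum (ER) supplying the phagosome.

**Problem:** The drop cannot yet be assigned to the ER. With this hairpin in these cells, expect peripheral IRAP and syntaxin 6, the storage endosome markers, to become barely detectable. Normal TAP and LAMP give no warning of this. Dendritic cells lacking IRAP mature their phagosomes early and cross-present poorly although ER proteins still arrive.

**Check:** Stain knockdown and control cells for Sec22b together with IRAP, and for Sec22b together with syntaxin 6. Acquire all confocal images with matching settings and no saturated pixels. For each cell, plot marker intensity against remaining Sec22b. Strong loss in depleted cells flags a competing explanation, whereas unchanged signal makes it unlikely.

**Why would the markers fall?** One possibility is that IRAP is misdirected at the ER-Golgi intermediate compartment and destroyed. An off-target action is also possible. You need not settle this, because the T cell result is ambiguous either way.

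**Action:** Write that Sec22b knockdown reduces cross-presentation of tumour antigen. Add an ER mechanism only when you have separate support for it.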